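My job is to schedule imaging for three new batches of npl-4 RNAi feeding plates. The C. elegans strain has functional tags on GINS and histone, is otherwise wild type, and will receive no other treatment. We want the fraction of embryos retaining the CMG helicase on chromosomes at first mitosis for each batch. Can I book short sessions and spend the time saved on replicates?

One observation, long after the helicase forms, makes me pause. Signals can drain away before a late sample, as isotope label can from the metabolites of non-growing yeast fed only formate.

For that to mislead me, I would have to be inferring an earlier event from the endpoint. That happens when people deplete a candidate and call mitotic CMG loss an assembly defect. Losing an activator can look identical, so they need to see whether GINS is absent or persists on condensed chromosomes just after meiosis II.

But I am depleting no initiation factor, and mitotic retention is itself the quantity wanted. Blocking unloading is an established way to produce it. I'll book the short sessions, score first mitoses from several plates per batch alongside the usual empty-vector controls, and repeat on three days.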